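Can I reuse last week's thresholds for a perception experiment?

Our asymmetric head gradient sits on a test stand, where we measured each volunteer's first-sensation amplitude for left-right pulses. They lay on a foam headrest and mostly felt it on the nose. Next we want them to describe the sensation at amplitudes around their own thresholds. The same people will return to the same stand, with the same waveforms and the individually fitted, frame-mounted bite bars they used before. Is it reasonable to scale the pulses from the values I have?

Best answer: Yes, use each person's measured value.

Bench thresholds on this axis become unreliable when they are carried over to a different head position or age group, typically when someone turns them into scanner limits. The facial threshold climbs steeply as the head moves footward, and it also climbs with age. Older volunteers lying slightly out of the coil can therefore give numbers too generous for young participants lying fully inside it.

You are making neither change. Each volunteer serves as their own reference, and the bite bar returns their head to the place where you measured it. You don't need to know that place relative to isocenter to reproduce the exposure, so scanner images and a fresh group would add nothing to this question.

For each rise time, multiply the individual's threshold by your chosen fractions, staying within your approved range. Randomize the order, include some blank trials, and record the quality and location of each sensation. Start with the usual brief threshold check for day-to-day variation, and report the results as applying to this stand and position.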